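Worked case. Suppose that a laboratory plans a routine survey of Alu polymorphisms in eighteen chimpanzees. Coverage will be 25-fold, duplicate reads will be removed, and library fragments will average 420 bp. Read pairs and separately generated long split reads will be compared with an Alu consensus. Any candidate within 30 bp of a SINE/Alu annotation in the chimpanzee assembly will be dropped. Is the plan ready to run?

Begin by comparing what can trigger the detector with what the filter removes. Here detection depends on similarity and comes in two forms, but removal depends on a single label and a single distance. Under such an arrangement, relatives with other labels survive, as do signals displaced farther than the margin allows.

The relative in this case is 7SL RNA, the source of Alu, which RepeatMasker assigns to srpRNA. The displaced signals come from ordinary fragments that extend into reference Alus and are unusual enough in length to look discordant. Both cause false insertions in human surveys. Chimpanzees have the same repeat families, so an overcount is likely, though its size must be measured.

The filter should therefore be revised before the run. Exclude candidates of every evidence type within 200 bp of 7SLRNA annotations. For calls supported only by pairs, pad reference Alus by one fragment length, initially an upper percentile, and demand two fragments on each side. Exempt long, uniquely anchored split reads from this broad mask, since they do not depend on fragment length. To settle the widths for chimpanzees, plot candidate density against distance from each annotation, separately by evidence type, and pad until it falls to background.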